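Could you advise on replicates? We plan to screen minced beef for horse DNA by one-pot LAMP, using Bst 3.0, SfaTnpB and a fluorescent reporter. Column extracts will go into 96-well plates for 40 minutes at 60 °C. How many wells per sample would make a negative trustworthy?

That depends on whether a positive well can light up, since you have two enzymes sharing a temperature chosen for one. When the second stage multiplies its input, it needs little from the first, and pushing yield can cost more than it gains.

Each activated SfaTnpB cuts many reporters, so it needs less amplicon than a gel can show. At 54–65 °C, expect amplification without fluorescence, possibly through heat damage or excess amplicon. Your replicates could all agree that adulterated beef is clean.

The best temperature can lie below both LAMP's usual range and the nuclease's own limit. Scan the complete mix from 42 to 54 °C, judging by fluorescence above no-template controls. If primers and polymerase inhibit cleavage, try a third of the primers and 30% less of the other LAMP reagents. Expect 46–48 °C to win. Then set your replicate number from how often weakly spiked beef extracts are detected there.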